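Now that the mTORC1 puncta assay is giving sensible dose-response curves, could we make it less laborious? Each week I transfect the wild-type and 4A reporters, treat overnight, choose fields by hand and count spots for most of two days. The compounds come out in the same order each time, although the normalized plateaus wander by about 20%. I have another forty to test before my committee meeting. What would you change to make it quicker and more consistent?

Automate the counting first, since that is where your two days go. In CellProfiler, segment nuclei and cells, enhance spots with a top-hat filter and count puncta per cell. Include only cells within a fixed reporter intensity range, because variable transfection is the likeliest cause of the wandering plateaus. Check the pipeline against two or three experiments you have already counted, then lock the settings.

Stop choosing fields by hand too. Use 96-well plates with a nuclear stain, autofocus and about nine preset fields per well, aiming for at least 200 qualifying cells. Transfect one batch per reporter and distribute it across the wells. Put four to six wild-type wells each of DMSO and a full inhibitor, such as 250 nM Torin1, on every plate and normalize between them, keeping DMSO constant.

You can probably drop 4A. It can still gain puncta when mTORC1 is inhibited, possibly through other phosphorylation sites, so using it as your maximum or counter-screen could skew plateaus or reject real inhibitors. This may not hold in every system, so check yours with DMSO versus Torin1 at matched expression. If you need an always-on control, change the remaining 4EBP1 serines and threonines to alanine too, and check it the same way.

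Screen the forty on the wild-type reporter at three concentrations, such as 0.1, 1 and 10 µM, in duplicate. Save full curves, phospho-S6K and phospho-4EBP1 blots and three independent repeats for the hits. If you need potencies for all forty, go straight to eight-point, threefold dilutions.

Stable lines would remove the weekly transfection, but take a month or more to make and validate, so leave them until after the meeting. With the ranking already reproducible, the 20% variation need not hold you up.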